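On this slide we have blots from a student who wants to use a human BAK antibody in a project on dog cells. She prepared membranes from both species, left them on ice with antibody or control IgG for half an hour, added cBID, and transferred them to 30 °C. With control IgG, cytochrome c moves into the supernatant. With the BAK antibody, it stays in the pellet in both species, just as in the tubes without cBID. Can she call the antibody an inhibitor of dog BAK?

Blots like these arise because activated BAK opens the mitochondrial outer membrane. Cytochrome c escapes, and when you spin the sample it remains in the supernatant. If an antibody has blocked BAK beforehand, the cytochrome c comes down with the mitochondria. Release goes only one way, so the antibody has to get there in time.

That is why you sometimes have to question an incubation on ice. A second species' protein may bind slowly in the cold, remain free when cBID arrives, and look resistant. Had the dog membranes released their cytochrome c, we would pre-incubate at 30 °C before judging the antibody.

But look at the dog lanes. Release is already down at background. The error that ice can cause is a false negative, and she has a complete block. Enough antibody evidently bound in time, so she can keep her protocol and analyze the experiment in the normal way.

First, she measures the pellet and supernatant bands on an unsaturated exposure, with equivalent fractions of each loaded. Second, she calculates the fraction released, which is supernatant divided by the sum of supernatant and pellet. Third, she confirms that her controls span a useful range, with little release without cBID and strong release with cBID and control IgG.

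Fourth, she calculates inhibition for each species. Take release with control IgG, subtract release with the BAK antibody, and divide by the difference between the control IgG and unstimulated values. An answer close to one means full protection. Fifth, she repeats this across independent membrane preparations and shows the spread.

Finally, she reports the finding with its conditions: the antibody inhibits cBID-induced release from dog membranes after 30 minutes on ice, at the concentration she used. So the answer to her question is yes, and she can get on with her project.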